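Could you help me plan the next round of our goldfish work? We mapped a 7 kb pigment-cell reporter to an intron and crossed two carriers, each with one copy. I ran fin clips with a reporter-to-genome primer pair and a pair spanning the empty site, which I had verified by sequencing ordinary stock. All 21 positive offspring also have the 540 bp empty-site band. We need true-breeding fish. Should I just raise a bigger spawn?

Before spawning again, sequence that 540 bp product from the positive fish. Goldfish have a duplicated genome. When the reporter occupies both target alleles, your primers lose their preferred template and may copy the duplicate locus at the same size. Ordinary stock cannot expose this, because its intact target wins the competition.

About a third of your carriers should be homozygous. The chance of getting none is (2/3)^21, or roughly 0.02%, so bad luck is a poor explanation.

Align the intron with its related copies and inspect your reads wherever they differ. A fish showing only the duplicate's bases is probably homozygous. In that case, redesign the primers so that their 3' ends mismatch the duplicate. Check that the candidates lose the band while their hemizygous siblings retain it, and save one homozygote's DNA as a negative control.

If every read comes from the true site, suspect the insertion itself. A lethal deletion or rearrangement is possible, though these data would not prove one, and I would switch to another line.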